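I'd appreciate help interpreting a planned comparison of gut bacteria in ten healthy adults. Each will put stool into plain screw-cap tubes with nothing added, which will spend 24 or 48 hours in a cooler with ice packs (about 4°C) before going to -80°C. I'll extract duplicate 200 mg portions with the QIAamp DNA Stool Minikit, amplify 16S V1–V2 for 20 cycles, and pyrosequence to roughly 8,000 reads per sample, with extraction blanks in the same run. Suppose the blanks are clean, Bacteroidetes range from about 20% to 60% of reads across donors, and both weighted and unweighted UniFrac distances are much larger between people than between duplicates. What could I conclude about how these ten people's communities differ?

You could conclude that these ten stool communities really differ, both in which lineages are detected and in their relative abundances, by much more than subsampling and laboratory noise would explain.

Unweighted UniFrac depends on presence and absence, so that result says donors carry different sets of lineages at your sequencing depth. Weighted UniFrac emphasises abundant organisms, so the differences also extend to the dominant members, consistent with the spread in Bacteroidetes. At 8,000 reads, counting error on those percentages is only about half a point. The close duplicates show that the measurement is repeatable, and the clean blanks argue against reagent contamination.

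Since duplicates share their storage history, it is reasonable to ask whether a day or two on ice could have created the differences between donors. To move Bacteroidetes from 20% to 60%, storage would have to change their ratio to everything else sixfold. At about 4°C, the dominant gut anaerobes essentially stop growing. Some will die from oxygen exposure, but 16S PCR detects dead cells too, and their DNA largely persists for that long in the cold. Every sample also shares the first 24 hours, leaving only one extra chilled day between them. Small shifts in individual taxa are possible, but they would not produce a 40-point spread or give each person a distinct set of lineages. Your storage plan is adequate for this comparison.

You can therefore report that each donor had a distinguishable community at the time of sampling, that Bacteroidetes varied about threefold as a share of reads, and that variation between people greatly exceeded technical variation on both measures. An ordination at equal read depth should show duplicates sitting in pairs, with the donors spread apart.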